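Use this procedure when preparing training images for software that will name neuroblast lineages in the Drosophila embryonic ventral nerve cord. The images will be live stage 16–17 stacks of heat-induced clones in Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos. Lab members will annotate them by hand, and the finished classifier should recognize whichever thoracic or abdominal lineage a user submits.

1. Prepare separate cohorts at stages 5–8 and stage 11. Early induction alone gives too few training examples of six late-delaminating lineages, and the later cohort provides them.
2. Shock each once for 28 minutes at 37°C, which induces the clones.
3. Annotate against DiI references, accepting partial matches. Early neuroblasts' clones usually lack first-born cells in both cohorts, so the software must not require those cells.
4. Pool both cohorts before training, so that NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4 are properly represented.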